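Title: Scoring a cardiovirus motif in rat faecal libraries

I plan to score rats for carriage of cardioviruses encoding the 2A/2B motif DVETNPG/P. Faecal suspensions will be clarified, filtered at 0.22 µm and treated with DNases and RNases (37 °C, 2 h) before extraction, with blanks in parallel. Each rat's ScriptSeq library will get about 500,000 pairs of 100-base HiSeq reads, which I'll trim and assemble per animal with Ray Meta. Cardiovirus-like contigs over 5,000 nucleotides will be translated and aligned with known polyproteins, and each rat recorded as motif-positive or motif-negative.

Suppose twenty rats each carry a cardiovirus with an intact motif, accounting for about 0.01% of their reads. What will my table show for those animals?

It helps to work out how much viral sequence reaches the assembler. At 0.01% of 500,000 pairs, each rat contributes about 50 cardiovirus pairs, or 10,000 bases before trimming. Across a genome of roughly 8,000 nucleotides, that is about 1.25-fold coverage. Filtration and nuclease treatment won't improve this figure, because it already describes the finished library.

Even with evenly sampled reads, roughly 30% of the genome would go unsequenced, and many neighbouring reads would overlap too little to join. You would get isolated reads and perhaps a few contigs of several hundred bases. Reliably exceeding 5,000 nucleotides takes something like tenfold coverage or more, so your length filter will discard the virus before you look for the motif.

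Assembly errors could also drop or scramble the motif, but they would have to hit one particular 24-base stretch in an otherwise acceptable contig. That should be rare at good coverage, and here there will be no qualifying contigs to affect.

Your table will almost certainly show none of the twenty rats as motif-positive, so all twenty will be falsely recorded as negative. Instead, map reads to cardiovirus references, add a translated search for divergent strains, and score viral carriage separately from motif status. About 50 pairs spread across the genome should establish carriage if the blanks are clean. Only about one read per rat is expected to span the whole motif, so roughly 60% of animals, at best, would show it directly. Record the others as virus-positive with the motif undetermined, and resolve them by RT-PCR and sequencing across the 2A/2B junction. If you need long contigs, budget roughly 5 to 10 million pairs per rat.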